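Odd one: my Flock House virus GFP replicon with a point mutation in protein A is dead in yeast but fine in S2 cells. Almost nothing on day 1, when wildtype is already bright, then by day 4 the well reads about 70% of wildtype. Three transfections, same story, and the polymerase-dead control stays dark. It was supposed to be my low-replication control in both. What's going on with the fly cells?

The mutant is probably impaired in S2 cells too, and the day 4 signal may come from revertants. A weak, error-prone polymerase can restore a point mutation, and revertants can take over within cells without spreading. The same selection can recur in every transfection, and your dark polymerase-dead control can't reveal it. A little wildtype contaminating the prep can look the same.

The other good possibility is a slow mutant catching up. Wildtype FHV hits a ceiling early in fly cells, and may be stalling or dying while the mutant's stable GFP accumulates. Yeast may simply be too poor a host for it, or, at 30°C, the mutant may be temperature sensitive.

To tell these apart, sequence your input and RT-PCR products from DNase-treated RNA on days 1 to 4, with a no-RT control. Inspect the trace at the mutated base, since consensus calls hide mixtures. Check that RNA levels clearly exceed the dead control's, or leftover input may mask revertants.

Also run flow cytometry or image at 12 hours and then daily, with a viability stain. A few fully bright cells suggest reversion or contamination, while broad brightening fits a slow mutant or frequent reversion. If patches expand, test for FHV RNA2, since some S2 stocks carry nodaviruses that could supply capsid. The dark control argues against a helper polymerase, provided its RNA can still serve as a template.

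If the wildtype peak rises, don't use those readings as mutant fitness, and repeat from a verified single colony to check for contamination. If the mutation persists, sequence the rest of the replicon for compensatory changes.

If it's stable and just slow, keep it as your S2 control and read while wildtype is still rising, probably around 12 to 24 hours. RT-qPCR for negative strand, compared with the dead control, will help if GFP is too faint then. Also try the yeast at 25°C alongside 30°C. If it stays dead, use a separate low control for yeast, since one mutation may not give an intermediate level in both hosts.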